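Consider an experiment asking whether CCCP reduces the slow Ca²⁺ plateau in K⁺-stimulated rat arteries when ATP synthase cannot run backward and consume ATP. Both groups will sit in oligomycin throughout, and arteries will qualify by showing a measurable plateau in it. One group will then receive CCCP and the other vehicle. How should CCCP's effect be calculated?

Misattribution arises when oligomycin's own suppression of oscillations is read as ATP loss, since in rat mesenteric arteries reactive oxygen species contribute. That result varies by laboratory and calls for a local antioxidant check. Here, both groups share oligomycin and retain a response.

Let Δ be the plateau after the addition minus the plateau before it. Then:

Δ(vehicle) = drift in oligomycin

Δ(CCCP) = drift in oligomycin + CCCP's effect

Subtraction removes the shared term. Report Δ(CCCP) − Δ(vehicle) as the effect of uncoupling with the synthase blocked.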